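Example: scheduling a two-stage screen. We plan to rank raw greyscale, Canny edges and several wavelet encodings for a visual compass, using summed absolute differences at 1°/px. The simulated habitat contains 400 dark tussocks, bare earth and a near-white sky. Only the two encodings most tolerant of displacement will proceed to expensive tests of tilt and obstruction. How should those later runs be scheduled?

The schedule inherits any unfairness in the first round, where all entrants but one suppress plain background automatically. Because large contrasts govern a sum of differences, the exception may be eliminated for want of a simple preprocessing step.

Raw greyscale is that entrant. It retains the near-white sky, which probably ties its heading to unstable foreground silhouettes. Pixels would likely drop out early, and the later runs would omit a strong competitor.

Begin, therefore, by masking the sky and setting it to zero in stored and current panoramas, checking that this softens the contrast with the terrain. At 1°/px, the change can move pixels from around last place to a tie with edges, ahead of wavelets. Screen at 0.5, 2 and 4°/px as well, expecting any wavelet advantage at the finest setting, where distant detail is preserved.

Next, reserve a place for sky-adjusted pixels in every later batch: 5° and 10° of pitch, the same of roll, and an added obstruction. Rankings are provisional and change with conditions, so credit a finalist only where it beats this baseline under the same disturbance.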